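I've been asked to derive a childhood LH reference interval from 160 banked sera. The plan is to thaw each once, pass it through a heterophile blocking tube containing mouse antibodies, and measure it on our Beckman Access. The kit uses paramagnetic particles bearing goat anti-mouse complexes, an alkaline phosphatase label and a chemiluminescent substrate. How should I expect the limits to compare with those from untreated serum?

My first guess is a little lower, with a few false highs cleaned away. But that assumes the assay ignores what I add, and here the additive belongs to a class of molecule that the kit is built to bind. When that happens, a cleanup reagent can join in the measurement and shift the signal itself.

Mouse antibodies would be meeting anti-mouse particles. I couldn't deduce the direction from that, but for this LH assay it is known to be mainly upward, and this interaction is the likely, unproven, explanation. Most sera move little, while perhaps a quarter at least double and a few rise as much as 40-fold. Those proportions rest on limited experience with suspicious samples, so healthy children may differ.

An upper reference limit depends on precisely that tail. My median could look sensible while the 97.5th percentile was badly inflated, and children in early puberty might later be called normal.

So I expect erratic false highs from the tubes, which no single correction factor can undo. I'll derive the interval from untreated serum, as patients' samples will be measured. Any doubtful value gets an untreated aliquot sent for Roche Cobas testing, allowing for the usual bias between platforms. If anyone still wants treated results, I'll run paired aliquots on both instruments and exclude rises confined to the Beckman as probable tube artifacts.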